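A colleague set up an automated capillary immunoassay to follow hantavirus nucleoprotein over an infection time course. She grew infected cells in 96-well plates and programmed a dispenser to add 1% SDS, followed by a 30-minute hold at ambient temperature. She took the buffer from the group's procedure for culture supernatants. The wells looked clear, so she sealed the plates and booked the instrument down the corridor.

Hantavirus in cells can survive unheated SDS that inactivates it in supernatant, and clear wells say nothing about infectivity. These plates must stay contained. Stronger denaturants are not reliably safer, and gentle 0.5% NP-40 for 30 minutes is the better candidate, though support is sparse.

She should dispense it onto her most crowded infected wells, filter out the detergent, and give survivors at least 7–9 days on fresh cells before an immunostained plaque assay. Transfer can be approved only when saline and spiked-lysate controls grow and no treated replicate does.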